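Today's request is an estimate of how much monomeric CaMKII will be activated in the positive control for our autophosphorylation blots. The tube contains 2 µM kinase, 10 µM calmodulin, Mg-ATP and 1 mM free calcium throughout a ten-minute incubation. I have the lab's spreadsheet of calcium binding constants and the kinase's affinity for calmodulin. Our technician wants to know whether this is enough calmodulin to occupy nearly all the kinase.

Can I use the ordinary equilibrium calculation? It becomes misleading when calcium is limiting, below roughly 50 µM, and the reaction lasts a few seconds or less. Calmodulin's two lobes are then seldom full together, and predicted phosphorylation can be far too high. This tube stays at 1 mM free calcium for ten minutes. Loading finishes early in the incubation, and there is no shortage of ions, so the spreadsheet is appropriate.

With free calcium c and stepwise association constants K1 through K4, I calculate the fully loaded fraction as K1K2K3K4c⁴/(1 + K1c + K1K2c² + K1K2K3c³ + K1K2K3K4c⁴). At this concentration it will be close to one, giving nearly 10 µM loaded calmodulin.

Kinase occupancy is then L/(Kd + L), where L is unbound, loaded calmodulin. Even with every kinase occupied, L is about 8 µM, far above a Kd in the nanomolar range. I will tell the technician that occupancy should be essentially complete and that the recipe can stay as written.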